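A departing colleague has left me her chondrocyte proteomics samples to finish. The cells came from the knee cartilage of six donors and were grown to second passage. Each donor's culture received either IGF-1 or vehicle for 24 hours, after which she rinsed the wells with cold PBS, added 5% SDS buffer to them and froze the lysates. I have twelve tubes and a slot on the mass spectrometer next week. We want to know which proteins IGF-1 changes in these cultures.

My first thought is to ask whether the cells had time to change between the moment we care about and lysis. That is a real problem when the goal is the proteome inside a joint and living chondrocytes spend a night in collagenase. They respond to isolation, and translation inhibitors do not stop signaling or degradation. For that job I would fix the cartilage in 0.1% paraformaldehyde for 2 hours at 4°C before digesting it.

Here, however, the state we care about is the one in the well, and the cells were lysed in that well. No digestion separated treatment from measurement. Their original isolation happened before they were divided between treatments. Fixative would have nothing to preserve, so I will use the ordinary workflow.

First, I will thaw the lysates, make sure the SDS has redissolved, and confirm that they contain 50 mM triethylammonium bicarbonate and protease inhibitors. I will break down any viscous DNA, clarify the samples and measure protein with a detergent-compatible assay.

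Next, I will take equal amounts of protein, reduce, alkylate and acidify them, and load them onto S-Trap columns in binding buffer. After washing, I will add trypsin at 1:10 by weight for 2 hours at 47°C, then elute and dry the peptides. Each donor's two samples will be prepared together.

Then I will run all twelve by data-independent acquisition in randomized order, with a pooled sample injected periodically to reveal drift. I will inspect protein counts and missing values before normalizing.

Finally, I will compare log2 intensities with tests paired by donor, calling a change when it reaches 1.5-fold with a Benjamini-Hochberg adjusted P below 0.05. I can report those proteins as the response of cultured chondrocytes to IGF-1, which is exactly what we set out to learn.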